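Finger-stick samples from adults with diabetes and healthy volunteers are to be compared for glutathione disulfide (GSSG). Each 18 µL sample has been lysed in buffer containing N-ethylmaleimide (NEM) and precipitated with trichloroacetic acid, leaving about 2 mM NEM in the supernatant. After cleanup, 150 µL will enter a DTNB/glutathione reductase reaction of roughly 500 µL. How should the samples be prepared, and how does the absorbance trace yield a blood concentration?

Remove the NEM with three 750 µL portions of 1-octanol, shaking for two minutes, spinning and discarding the upper phase each time. This choice follows from two demands on the enzyme.

First, it must escape NEM. With partition coefficient K and solvent-to-sample ratio r, one extraction leaves 1/(1 + Kr). Five volumes of octanol leave about 0.2, so three rounds give 2 mM × 0.2³ ≈ 16 µM.

Second, it must tolerate the washed liquid, which forms 30% of the reaction. Net rate is proportional to GSSG multiplied by surviving activity. Dichloromethane, the traditional choice, leaves about half that activity, while chloroform and ethyl acetate leave less. Dissolved solvent is the likely cause, although the mechanism is not settled. Octanol is barely water-soluble and leaves around 95%, without evaporation.

Matched standards share the activity factor, so it cancels from the answer, but only a gentler solvent lifts the signal above noise. Neutralize samples and matched standards to pH 7.4 and record A412 for two minutes. Then blood GSSG = dilution factor × (sample slope − blank slope)/calibration slope.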